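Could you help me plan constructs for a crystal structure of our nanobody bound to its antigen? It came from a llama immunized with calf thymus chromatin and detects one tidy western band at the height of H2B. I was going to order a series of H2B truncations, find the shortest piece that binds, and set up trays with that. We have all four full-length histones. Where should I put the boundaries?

First blot H2A mixed with H2B, and H3 with H4, beside equal loads of each alone, under your existing conditions. Your tidy band could reflect H2A–H2B reassembled on the membrane, in which case every isolated truncation would fail.

Should only the mixture bind, confirm by overlaying each blotted subunit with its partner, against a buffer control, and by ELISA on dimer versus monomers. Evidence for this behavior is sparse, so do both. If they agree, crystallize with the heterodimer, and let the structure reveal which chains make contact. Truncate H2B alone only if it binds unaided.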